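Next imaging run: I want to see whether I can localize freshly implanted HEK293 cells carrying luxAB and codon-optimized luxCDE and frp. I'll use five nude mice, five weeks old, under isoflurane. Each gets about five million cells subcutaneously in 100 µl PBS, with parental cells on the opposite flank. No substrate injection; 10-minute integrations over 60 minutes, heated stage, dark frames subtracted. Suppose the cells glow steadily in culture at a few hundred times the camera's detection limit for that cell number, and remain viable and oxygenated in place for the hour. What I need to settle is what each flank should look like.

Let's start with the light budget. We have a few hundred times the detection limit, and bacterial luciferase emits near 490 nm, where haemoglobin absorbs and tissue scatters strongly. To lose the implant, we would need to lose over 99% of the usable signal. Under roughly half a millimetre of hairless skin, we might expect a threefold to tenfold loss, plus some blurring. That still leaves us tens of times above the limit, although a deep injection would fare worse.

Next we ask whether the light fades without injected substrate. LuxCDE makes and recycles the aldehyde, and Frp supplies reduced flavin. With viable, oxygenated cells kept warm, an hour after suspension in PBS may bring some drift, but hardly a hundredfold collapse.

Could the control side glow too? We use no excitation light, so there is no ordinary autofluorescence, and the mouse's spontaneous emission should be far weaker than the implant.

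So we should see a distinct, somewhat blurred spot over the lux injection site, probably from the first 10-minute exposure and throughout the hour, with some variation in brightness between frames and mice. The parental flank should stay at background, and we should be able to localize the implant without adding substrate.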